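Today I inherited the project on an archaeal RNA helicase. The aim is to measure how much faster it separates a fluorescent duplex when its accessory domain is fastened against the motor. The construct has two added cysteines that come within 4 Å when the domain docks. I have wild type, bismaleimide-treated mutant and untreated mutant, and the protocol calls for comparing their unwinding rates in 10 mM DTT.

I should expect the untreated mutant to unwind like locked enzyme, so I will sample within the first minute. Its cysteines can bond spontaneously, and 10 mM DTT may leave them joined. A half-locked control would cap my apparent activation at twofold.

I will run all three proteins through fresh DTT from 0 to 150 mM. The bismaleimide sample stays locked, so it and wild type will expose general inhibition. Wherever untreated activity relative to crosslinked first reaches a low plateau, I will hold DTT throughout the assay. Limited evidence suggests this could take more than 50 mM.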